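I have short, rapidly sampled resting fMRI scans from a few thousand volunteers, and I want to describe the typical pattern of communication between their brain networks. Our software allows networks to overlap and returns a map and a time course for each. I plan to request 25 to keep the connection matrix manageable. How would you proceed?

What stands out is that each broad network gets only one time course. Its parts can fluctuate differently, and blending them probably produces false connections. Run stochastic PROFUMO with 100 and 150 modes alongside your 25. The broad networks should persist, joined by overlapping modes for their parts. With thousands of volunteers, expect sparser matrices that agree far better between people, despite short scans. First verify that the added modes are neither empty nor artefactual. Classic PROFUMO may discard all but roughly 40, and using the stochastic version alone may not prevent losses.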